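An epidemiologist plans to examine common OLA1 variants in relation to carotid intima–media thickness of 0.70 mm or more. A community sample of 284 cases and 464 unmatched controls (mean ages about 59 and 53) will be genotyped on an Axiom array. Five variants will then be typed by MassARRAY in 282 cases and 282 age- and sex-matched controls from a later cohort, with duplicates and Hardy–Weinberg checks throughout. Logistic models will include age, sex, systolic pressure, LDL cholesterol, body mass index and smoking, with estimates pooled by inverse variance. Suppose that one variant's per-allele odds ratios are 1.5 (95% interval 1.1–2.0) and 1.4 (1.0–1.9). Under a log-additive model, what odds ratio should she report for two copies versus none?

Before pooling, I want to know whether the different cohorts, matching and platforms have produced different effects. The log odds ratios are about 0.405 and 0.336, with standard errors near 0.15 and 0.16. Their difference of 0.07 is only a third of its standard error of 0.22. Two studies cannot exclude modest heterogeneity, but there is no disagreement here for pooling to hide, and both adjust for age and sex.

I also consider whether selecting variants from the first study inflated its estimate. It may have slightly, but the independent second study alone gives 1.4 squared, or about 2.0, so the answer barely moves.

The inverse-variance weights are about 43 and 37, giving a pooled log odds ratio of 0.373 with a standard error of 0.112. That is 1.45 per allele, with a 95% interval of roughly 1.17 to 1.81. Under a log-additive model, two copies double the log odds ratio, so I square the estimate and both limits.

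She should report an adjusted odds ratio of about 2.1 (95% interval roughly 1.4 to 3.3) for two copies versus none, for carotid intima–media thickness of 0.70 mm or more.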